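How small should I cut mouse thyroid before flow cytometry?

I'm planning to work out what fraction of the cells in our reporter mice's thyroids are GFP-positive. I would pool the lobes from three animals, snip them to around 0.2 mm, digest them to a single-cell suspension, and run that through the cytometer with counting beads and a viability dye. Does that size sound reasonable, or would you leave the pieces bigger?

Best answer: That size is fine for what you're doing.

The time to worry about very small thyroid pieces is when they have to live on as a graft. In the mouse spleen, fragments around 0.2 mm that go in through a thin needle don't last a month, although 0.5–0.7 mm fragments that go in through a wider one do. It could be a matter of size or of delivery. Not every lab sees the same thing, so someone doing transplants should start at 0.7 mm with a 20G needle and check both sizes through that needle.

Your sample is headed for a cytometer. You are taking the follicles apart on purpose, and none of the tissue has to lodge in an organ or acquire a blood supply. What you need is for the enzymes to reach the cells, and small pieces help with that. Bigger chunks would tend to digest more slowly and leave more cells behind on the strainer.

Go ahead and snip to 0.2 mm, digest, filter, and count the live single cells.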